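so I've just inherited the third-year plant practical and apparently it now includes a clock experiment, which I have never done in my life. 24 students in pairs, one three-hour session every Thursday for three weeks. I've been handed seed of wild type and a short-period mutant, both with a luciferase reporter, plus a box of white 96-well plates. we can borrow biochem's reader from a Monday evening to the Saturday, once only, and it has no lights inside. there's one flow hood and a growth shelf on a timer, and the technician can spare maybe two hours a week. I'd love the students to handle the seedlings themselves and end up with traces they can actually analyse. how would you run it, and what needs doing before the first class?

Have the students plate ready-grown seedlings in week one, see the live run in week two and analyse in week three. Book the reader for the Monday after the first class. Darkness works if the medium contains sucrose. However, several light/dark cycles in the wells can weaken and delay rhythms, so save half the wells for fresh seedlings on Monday.

Two weeks before class, have the technician sterilize and sow about 300 seeds per genotype on MS agar with 3% sucrose. Chill for four days, then grow near 22 °C with 12 h of light, ending at your Monday loading time. The next week's jobs are sowing a smaller batch for Monday and filling three plates with 200 µl of that agar per well. Order D-luciferin and clear seals now, and check the reporter, since CCR2 and GI cycle well in darkness while CAB2 fades fast.

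On the first Thursday, give each pair ten minutes in the hood to transfer two seedlings per genotype into one shared plate, plus a backup. Those waiting can practise on the third, lifting under the leaves without squeezing. Keep the plates lidded on the shelf. Late on Monday, fill the healthier plate's remaining wells yourself with both genotypes, add 15 µl of 5 mM luciferin per well, seal and prick the film. Read hourly from dusk until Saturday, with heating and computer sleep off.

Teach BioDare2 in week two using a public dataset, which also covers you if the run fails. In week three, pairs fit their own traces plus four of Monday's, count failed fits and pool the periods, comparing genotypes within each transfer day.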